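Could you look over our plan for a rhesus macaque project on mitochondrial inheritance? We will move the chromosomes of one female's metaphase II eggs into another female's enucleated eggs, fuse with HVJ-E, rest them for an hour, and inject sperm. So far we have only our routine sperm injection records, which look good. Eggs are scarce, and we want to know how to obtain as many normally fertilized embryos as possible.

I would test giving the sperm first. In mice, aspiration and fusion can activate an egg even with HVJ-E, so an hour's rest may let meiosis restart unfertilized. Reversing the order can bring fertilization close to that of routine injection. However, the support comes from mouse work in one laboratory, and findings elsewhere are mixed, so you must check it in macaques.

Take a few intact recipients and inject each away from its spindle. Move them straight into cytochalasin B for 5–10 minutes. Start from the mouse dose of about 2.5 µM, because lingering drug can prevent polar body extrusion. Remove the recipient spindle, and collect the donor spindle with minimal cytoplasm. Dip half of this karyoplast in HVJ-E for 40–60 seconds, slip it under the zona, and hold it against the membrane for 3–5 minutes. Wash well after fusion.

Divide age-matched eggs within each session between both orders and injection alone. For each order, divide zygotes showing two pronuclei and a second polar body by eggs reconstructed. Also stain a few rested, uninjected eggs for tubulin and DNA, looking for anaphase.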